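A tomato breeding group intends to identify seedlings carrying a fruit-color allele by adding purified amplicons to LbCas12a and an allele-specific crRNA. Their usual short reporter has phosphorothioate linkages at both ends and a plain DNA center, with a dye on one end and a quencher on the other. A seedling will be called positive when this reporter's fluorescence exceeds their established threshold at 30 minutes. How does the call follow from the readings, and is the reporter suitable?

Each reading is the sum of background, faint light from intact reporters and much brighter light from severed ones. A matching amplicon activates LbCas12a, which then cuts nearby single-stranded DNA and frees dye from quencher.

Let N be the total amount of reporter and x the amount cut. If intact and cut molecules have brightness q and b, and background is B, then

F = B + q(N − x) + bx = B + qN + (b − q)x.

In a no-target well, x is close to zero. Subtracting that well leaves approximately (b − q)x, so all the useful signal comes from cleavage.

The same equation shows when modification chemistry becomes a problem. A non-cleavable control needs x to remain zero in the presence of activated enzyme. Short strands made entirely with phosphorothioate or 2′-O-methyl still get cut by LbCas12a, and partial locked nucleic acid (LNA) only retards or steers the cutting. Such a control calls for LNA at every position, which protects completely. Because results are mixed between labs, one would also verify it beside plain DNA, with and without target.

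Here, though, positives are called from this reporter's rise. It is the signal reporter, and x is supposed to grow. Its DNA center provides the substrate, and it doesn't matter whether the ends are sometimes cut too, since any break between the labels gives light. Making it all LNA would abolish the signal.

The ordinary procedure therefore follows.

1. Run the seedling amplicons with the usual no-target, known-carrier and known-noncarrier wells.
2. Read fluorescence at 30 minutes.
3. Handle background in the same way as when the threshold was set.
4. Confirm that the controls fall on their expected sides of the threshold.

Keep the present reporter, and call each seedling above the threshold positive.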